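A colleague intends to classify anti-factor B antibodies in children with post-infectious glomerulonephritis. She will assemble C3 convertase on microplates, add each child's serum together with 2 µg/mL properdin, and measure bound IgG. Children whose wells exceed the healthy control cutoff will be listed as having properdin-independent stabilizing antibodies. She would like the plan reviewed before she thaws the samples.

The plate will show binding, but her classification is a claim about function. Among C3 nephritic factors, most sera that stabilize the convertase only under properdin blockade still pass this ELISA, as 2 µg/mL leaves part of their binding intact. Whether anti-factor B antibodies do the same needs checking in her own samples.

She should take a few positive sera, mix each 1:1 with normal serum, and run two-step rabbit erythrocyte hemolysis with and without Salp20 (6.25 µg/mL of undiluted serum). Both arms matter, since untreated serum alone misses inhibited activity. She should score unblocked reactions at 30 and 40 minutes and blocked ones at 50 and 60, relative to matching normal pools. Each cutoff is the healthy mean plus three standard deviations, with outliers removed.

Activity in both arms means independent, in the blocked arm alone inhibited, and in the unblocked arm alone dependent. A properdin titration of binding can support these calls.

I recommend running this pilot first, and typing the whole cohort by function if any serum works only with Salp20.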